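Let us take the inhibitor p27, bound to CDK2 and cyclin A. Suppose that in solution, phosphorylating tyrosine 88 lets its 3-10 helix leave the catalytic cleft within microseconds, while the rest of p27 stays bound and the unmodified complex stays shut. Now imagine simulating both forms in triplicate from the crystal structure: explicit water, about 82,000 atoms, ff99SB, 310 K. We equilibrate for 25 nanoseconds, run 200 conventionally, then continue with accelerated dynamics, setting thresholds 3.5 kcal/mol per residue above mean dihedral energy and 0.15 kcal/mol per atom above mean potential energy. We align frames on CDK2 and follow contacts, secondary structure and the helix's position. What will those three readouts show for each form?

Let's draw p27 draped across cyclin A and CDK2, with its 3-10 helix placing tyrosine 88 in the ATP pocket. Adding phosphate puts a bulky, charged group in a site suited to a neutral ring. Exit takes microseconds, though, so in 200 conventional nanoseconds we expect mostly local loosening. We rely on acceleration to cross the barrier.

Could the boost itself pull p27 off? With roughly 630 residues, our dihedral threshold sits about 2,200 kcal/mol above its mean, and our total threshold about 12,300 above its mean. Those sound enormous, but they are ordinary settings for this system size. The actual boost is smaller and spread over many degrees of freedom, with the total term acting largely on water. To mislead us, it would have to dislodge a well-packed helix or break an extensive interface about as readily as it frees a destabilized one. Some fraying is much likelier, and the unmodified complex gets the same treatment, so indiscriminate release would be visible.

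Could we instead sample too little? That depends on the smoothing parameters and run length, but a local microsecond event is a reasonable target for a few hundred accelerated nanoseconds. Exit times will vary among replicates and won't be physical rates.

For the phosphorylated form, we therefore expect tyrosine 88 and its helix to lose contacts with the hinge and cleft and become hydrated, while the cyclin-binding motif and most other CDK2 contacts persist. Secondary structure should remain largely intact in the anchored regions, although the short released helix may flicker into turns or coil. Aligned on CDK2, that segment should move clearly out into solvent, mainly during acceleration. For the unmodified form, we expect retained contacts, largely preserved secondary structure and a helix that fluctuates within the cleft.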